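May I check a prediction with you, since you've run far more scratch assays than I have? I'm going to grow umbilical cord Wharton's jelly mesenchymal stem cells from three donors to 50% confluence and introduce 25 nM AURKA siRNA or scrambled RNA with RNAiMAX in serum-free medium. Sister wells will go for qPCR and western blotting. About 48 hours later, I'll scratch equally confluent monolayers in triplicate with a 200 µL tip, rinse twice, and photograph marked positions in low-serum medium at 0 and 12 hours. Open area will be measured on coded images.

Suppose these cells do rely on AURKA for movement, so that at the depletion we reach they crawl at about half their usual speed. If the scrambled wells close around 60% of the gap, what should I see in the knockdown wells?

Turning speed into gap closure works most neatly for epithelial sheets, which advance as a continuous front. Wharton's jelly cells move more like fibroblasts, with ragged edges and individuals running ahead. They still have what the assay needs, though: they adhere well, form a monolayer and move persistently into free space. Provided you treat stray cells consistently when outlining the gap, the area recovered should roughly track distance travelled. At 60% closure the fronts have not generally met, so the controls still have room to show their advantage.

AURKA's role in mitosis also deserves a thought, because the controls could fill the gap partly by dividing more. However, these cells typically take a day or more to double in full medium, and you allow only 12 hours in low serum. Division would have to supply a substantial share of the recovered area to upset the prediction, and here it probably adds only a few percentage points. Growth differences over the preceding 48 hours are largely dealt with by scratching equally confluent monolayers.

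You should therefore see about 30% closure in the knockdown wells, leaving about 70% of the original area open, against 40% with scrambled RNA. For an illustrative 600 µm scratch, each control edge would advance roughly 180 µm and each knockdown edge 90 µm, leaving gaps of about 240 and 420 µm. Absolute closure will vary between donors, but each should show roughly half the closure of its own control.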